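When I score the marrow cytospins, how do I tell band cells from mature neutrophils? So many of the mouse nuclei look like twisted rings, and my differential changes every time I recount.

Go by whether the nucleus has a true constriction, and ignore its overall shape. Mouse neutrophils mature through ring forms and often remain rings when mature. I'd call a cell mature if any part narrows to less than a third of its widest part, and a band if the width stays fairly even. Some labs require a threadlike filament, so write down your rule and stick to it.

The sequence looks like this:

- Myelocytes and metamyelocytes have a thick doughnut nucleus with a small hole, looser chromatin and bluer cytoplasm.
- Bands have a thinner ring with smooth, parallel edges and a hole wider than the ring is thick.
- Mature cells have an irregular, pinched or lobed nucleus, with dark, clumped chromatin and pale cytoplasm.

For twisted rings, use the 100× oil objective and focus up and down. A crossover looks darker and the strands keep their width, whereas a real constriction narrows. If you still can't tell, the usual convention is to score the more mature stage. Some monocytic cells also form rings, but have finer chromatin and gray-blue cytoplasm.

If most nuclei are hard to read, the spot may be too crowded. Try about 50,000 fresh cells in 100 to 200 µl of buffer containing serum, spun at around 500 rpm for five minutes, then air dry quickly and stain with May-Grünwald Giemsa.

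Count 500 cells per slide, blinded and along a fixed path. Some drift is just sampling: a true 20 percent will read anywhere from about 12 to 28 on 100 cells, but about 16 to 24 on 500. Keeping photographs of agreed borderline cells beside the microscope helps hold your threshold steady.

If the split still won't reproduce, pool bands and mature cells. When maturity is the actual endpoint, use flow cytometry for CD11b, Ly6G, CXCR2 and CD101.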